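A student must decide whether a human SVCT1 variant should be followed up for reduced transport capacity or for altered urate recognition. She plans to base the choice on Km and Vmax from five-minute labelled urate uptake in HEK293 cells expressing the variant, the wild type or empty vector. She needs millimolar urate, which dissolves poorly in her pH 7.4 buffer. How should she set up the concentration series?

**1. Where do the constants come from?**

They come from fitting v = Vmax × S/(Km + S) to vector-subtracted rates, v, at urate concentrations, S. Neutral buffer holds too little urate to separate them well. More dissolves at pH 10, where wild-type SVCT1 can keep about its usual five-minute tracer uptake despite dianion formation.

**2. What should she do at the bench?**

The variant may not share that tolerance, so she should compare each construct's five-minute uptake of 10 µM labelled urate at pH 7.4 and 10, matching sodium and subtracting vector controls. If rates are similar, pH holds and cells stay intact, she can use up to 1.5 mM urate in Krebs–Ringer with 20 mM CAPS at pH 10, confirming linearity with time. Otherwise, she should report v/S at pH 7.4.

**3. Can the fits settle her follow-up?**

They give loose pH 10 estimates, since the wild type reaches only about half of Vmax. She should repeat the pH comparison near 500 µM. If rates differ there, she should not use the alkaline Km to claim a physiological recognition defect.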